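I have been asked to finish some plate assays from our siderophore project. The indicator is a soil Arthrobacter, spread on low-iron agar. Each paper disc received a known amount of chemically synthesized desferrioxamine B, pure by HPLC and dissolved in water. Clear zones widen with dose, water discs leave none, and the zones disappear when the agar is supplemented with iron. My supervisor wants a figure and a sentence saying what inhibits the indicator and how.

My first question is whether anything else could be making these zones. That worry is real when the source is a living colony or a culture extract, and the evidence is that a biosynthetic mutant loses activity. Knocking out siderophore synthesis can take a second antimicrobial with it, and iron can repress both, so the siderophore may get credit for another compound's work.

These discs, however, carry a pure synthetic compound. There is no producer on the plate, no pathway of a producer for iron to repress, and no culture metabolite that could have co-purified. The water discs cover the solvent. I can take the ordinary reading that desferrioxamine B is the inhibitor, and I have no reason to fractionate anything or build mutants.

What remains is routine. First, I will confirm from the plate records that agar depth, inoculum, disc volume and incubation time were consistent, since each affects zone size. Second, I will measure each zone along two perpendicular diameters and average them, recording discs without a zone as showing no inhibition. Third, I will summarize each dose across independently prepared plates, counting the plate as the replicate. Fourth, I will plot diameter against the logarithm of the amount applied, showing individual values, with the iron-supplemented series on the same axes and the water control beside them. The legend will give the medium, the disc diameter and the concentration of added iron.

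The rescue by iron also has its usual meaning here. The amount of chelator on each disc is fixed, so extra iron cannot be lowering its production. Relief of inhibition supports the idea that the indicator was short of iron.

My sentence will say that desferrioxamine B inhibits this Arthrobacter on low-iron agar in a dose-dependent manner, and that reversal by iron supports iron sequestration as the mechanism.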